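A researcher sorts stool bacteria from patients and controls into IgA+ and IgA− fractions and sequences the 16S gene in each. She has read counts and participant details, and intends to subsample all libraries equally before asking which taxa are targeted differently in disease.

**What should she record first, and why?**

She should record rel_depth = log2(IgA+ reads / IgA− reads) from each sample's raw totals, because this imbalance can influence the IgA Index even after subsampling.

**How does she learn whether it matters?**

Its usual strength is uncertain, so she tests it by PERMANOVA on Euclidean distances between index profiles and plots it by group.

**How should she compare groups?**

She fits index ~ group + rel_depth + batch + age + sex, also reporting unadjusted results. Adjustment only works if the groups overlap in rel_depth.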